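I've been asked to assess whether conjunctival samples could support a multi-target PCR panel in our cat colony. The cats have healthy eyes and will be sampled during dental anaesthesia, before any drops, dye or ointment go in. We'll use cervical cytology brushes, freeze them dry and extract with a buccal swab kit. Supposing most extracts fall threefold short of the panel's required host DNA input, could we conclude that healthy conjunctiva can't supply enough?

My first thought is PCR inhibition by eye preparations, but nothing will have been applied when we sample.

The weaker link is letting one vigorous method define the most a site can give. That works only if dislodging material is what limits recovery. A collector also has to make good contact, carry its load away and give it up during extraction. If it does any of those badly, a well-stocked surface will look barren, however hard it was scraped.

Our brush would be setting that supposed ceiling, and in cats it is known to set it too low. Probably a head made for the cervix fits the conjunctival sac poorly, and its bristles may hold and release a tiny sample less well than dense fibres do. Those reasons haven't been tested. Either way, we could abandon a usable site because of the tool.

So I could conclude only that this brush workflow falls short. On healthy feline conjunctiva, even under anaesthesia, a small, soft flocked swab recovers about five to six times more host DNA, or about 2.5 cycles' worth. That could close a threefold gap, though not necessarily in every cat. I'll propose a swab in one eye and a brush in the other, with sides randomised, in about 28 uninfected cats. Both will go through the same extraction and duplicate albumin qPCR with a standard curve. I'll compare the devices within each cat, and count how many swab extracts meet the panel's requirement before passing judgement on the site.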